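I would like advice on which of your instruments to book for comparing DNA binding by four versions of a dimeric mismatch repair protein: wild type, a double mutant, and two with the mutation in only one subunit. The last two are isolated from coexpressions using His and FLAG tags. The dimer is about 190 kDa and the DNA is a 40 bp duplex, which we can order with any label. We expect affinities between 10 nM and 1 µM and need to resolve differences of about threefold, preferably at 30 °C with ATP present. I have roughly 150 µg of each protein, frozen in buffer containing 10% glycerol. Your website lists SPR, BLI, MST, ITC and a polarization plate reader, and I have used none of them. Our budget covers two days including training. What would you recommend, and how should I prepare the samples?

Book the polarization reader. It is easy to learn, suits 30 °C and ATP, and should resolve threefold differences.

Order the duplex with one terminal fluorescein, in mismatched and matched versions. Use 2 nM DNA in 20 µL in black, nonbinding 384-well plates, with twelve twofold protein dilutions from 3 µM. Triplicates consume about 70 µg, so pilot with wild type on day one and compare on day two.

Spin thawed proteins and match glycerol throughout. Try 25 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium chloride, 1 mM DTT and 0.01% Tween 20. Add 1 mM ATP last and read at a fixed time, promptly, to limit hydrolysis and subunit exchange. Exchange would create wild-type homodimers that could mask a defect, so if a mixed dimer looks normal, check that its subunits still pull down 1:1 after incubation under assay conditions.

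ATP can make these proteins slide off free ends, so choose SPR with end-blocked DNA for clamp lifetimes. MST is the fallback if polarization barely changes.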